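The largest colonies on a yeast editing plate look like the successes. When the CRISPR plasmid carries two GAL1 promoters, however, they are often unedited. Recombination probably deletes the burdensome cutting machinery, freeing those cells to race ahead. Growth rewards escape from a cost, regardless of what the experimenter wanted.

**Exercise**

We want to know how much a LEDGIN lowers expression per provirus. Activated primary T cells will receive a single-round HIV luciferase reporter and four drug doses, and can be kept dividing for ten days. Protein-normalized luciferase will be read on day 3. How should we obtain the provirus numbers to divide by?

**Solution**

The denominator comes from a multiplying population, whose makeup shifts toward its least burdened members. Reporter expression corresponds to active cutting, and uninfected or silently infected cells to the big colonies. Expressing T cells appear to be outgrown, even with single-round reporters, while silent proviruses persist.

Waiting for unintegrated DNA to clear therefore depletes the vehicle count most, and can flatten or invert the integration curve. Dividing early light by those late counts would exaggerate silencing.

A mixed culture offers no small colonies to pick, so sample early. Run nested Alu-LTR qPCR on the day 3 harvest, normalized to a single-copy gene. Express both luciferase and copies relative to vehicle, then divide the first by the second. Repeat the qPCR around day 7. If higher doses retain more of their early copies, that signals selection, and the late counts must stay out of your denominator.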